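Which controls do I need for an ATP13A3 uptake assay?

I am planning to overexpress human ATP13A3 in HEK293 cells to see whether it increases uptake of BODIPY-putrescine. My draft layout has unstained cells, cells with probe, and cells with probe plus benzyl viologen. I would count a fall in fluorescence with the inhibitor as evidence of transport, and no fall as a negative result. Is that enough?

No, because an unchanged signal could simply mean that the drug failed. That happens with a related protein, human ATP13A4, overexpressed in MCF10A cells. Uptake climbs tenfold or more and benzyl viologen has no detectable effect on it, although the drug works on native uptake in MCF7. What lowers uptake in those MCF10A cells is the spermidine analog MGBG, or methylglyoxal bis(guanylhydrazone). Your transporter and host both differ, so test the two drugs yourself.

Make a matching line with catalytically inactive ATP13A3. Give each line three separate pretreatments: vehicle, benzyl viologen (1 mM, 90 minutes) and MGBG (10 µM, 30 minutes). Follow with 1 µM probe for 2 hours, then read fluorescence and viability. Treat MCF7 cells too, so you know that both stocks are active.

First look for a clear difference between wild type and mutant with vehicle. Then ask which drug shrinks it while leaving cells healthy. That identifies a usable blocker without explaining any failure. Stay with benzyl viologen if it passes, and take MGBG if it alone passes. If both fail, let the difference between your two lines answer the transport question.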